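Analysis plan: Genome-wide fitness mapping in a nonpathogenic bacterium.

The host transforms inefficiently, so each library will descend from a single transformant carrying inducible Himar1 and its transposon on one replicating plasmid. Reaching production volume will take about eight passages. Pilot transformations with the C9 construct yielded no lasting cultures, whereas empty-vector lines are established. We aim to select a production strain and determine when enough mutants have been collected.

The primary decision will be enzyme choice. We will adopt the most active variant that remains stable for at least eight selective passages. Ranking by activity alone would ignore losses from uninduced transposition, which accumulate as (1 − p)^g, the relative yield after g generations at fractional loss p.

Given the C9 pilot, the first candidate will be E137K with an inducible promoter and a theophylline riboswitch. Growth and plasmid retention will be compared with empty-vector, transposon-only and transposase-only lines at every passage. Decline confined to the complete construct will trigger reduced translation or a move to Q131R-only or wild type. Evidence across hosts is sparse, and rescue alone will not prove why C9 failed.

Stable lines will receive neither inducer, each alone, or both. The endpoint will be unique transposon-chromosome junctions, with plasmid reads excluded. Recurrent sites will be checked against uninduced samples and independent transformants to separate pre-existing clones from hotspots. We will offset lower activity with larger cultures, pooling independent inductions until neither further cultures nor deeper sequencing adds appreciably more sites.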